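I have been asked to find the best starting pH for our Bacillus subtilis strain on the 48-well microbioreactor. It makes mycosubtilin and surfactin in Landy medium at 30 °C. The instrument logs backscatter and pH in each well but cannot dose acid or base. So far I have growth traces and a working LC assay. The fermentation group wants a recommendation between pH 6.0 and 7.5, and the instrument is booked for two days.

Without dosing, these wells behave like small flasks, and Landy medium can swing by nearly three pH units. My instinct is to put MES in the acidic wells and MOPS in the rest. But 100 mM MES can cut mycosubtilin to roughly a sixth of what MOPS allows at the same starting pH, and it can depress surfactin too. I would blame acidity for the buffer's effect. A blend might suppress the whole plate.

I will therefore use only MOPS, at 100 mM (20.9 g/L free acid), and tolerate slightly more drift. I will adjust complete medium to 6.0, 6.5, 7.0 and 7.5 at 30 °C, filter-sterilize it, and include unbuffered wells.

Where will buffering be weak? Capacity is 2.303 × C × f × (1 − f), where C is concentration and f = 1/(1 + 10^(pKa − pH)). A pKa of 7.2 gives about 13, 32, 55 and 51 mM per pH unit, respectively. Holding 6.0 would take a titrated reactor, which needs no buffer.

The booking must also grow. Surfactin can accumulate mostly after 48 hours, while mycosubtilin can peak and fall. I will sacrifice replicate wells every 12 hours for at least 72, longer if titers are climbing, and record pH, biomass and both products.

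Then I can pick pH and harvest time together from titer, product ratio and product per gram of dry biomass per hour, checking the actual pH traces first. Normal growth with less product than the unbuffered wells would implicate the buffer.

The evidence against MES is narrow, and our strain may differ. Before adopting any second buffer, I will compare it with MOPS at matched starting pH. If titers differ, pH-controlled runs with and without it will separate inhibition from drift.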